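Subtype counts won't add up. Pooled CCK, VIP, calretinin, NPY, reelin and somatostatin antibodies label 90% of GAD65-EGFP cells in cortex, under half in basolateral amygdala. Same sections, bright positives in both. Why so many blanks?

Many of the blanks are probably principal neurons. Your cocktail suits cortex, where the commonly used GAD65-EGFP line mainly labels interneurons from the caudal ganglionic eminence, but in the basolateral amygdala the line appears to label excitatory cells too. Bright positives in the same sections argue against a general staining failure.

1. Ectopic EGFP in principal neurons is my first bet. It could account for roughly a third of the green cells, so it may not explain every blank. The share is uncertain, so measure it in several of your own mice. Large somata are suggestive, but CCK basket cells are large too.
2. Intercalated cells come next. They express GAD65, largely lack your six markers and sit in dense clusters along the basolateral borders, so a slightly generous outline can add a great many. Look for small somata, around 10 µm across, and confirm with nuclear FoxP2. Count them separately.
3. Some cells may hold too little peptide in the soma to score, particularly CCK, even when their neighbours are bright. Try signal amplification or in situ hybridisation.
4. Your pool may miss some interneurons, so calbindin is worth trying. Parvalbumin is unlikely to fill the gap, since this line largely skips those cells in amygdala as in cortex.

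The quickest check is to plot the blanks on your existing images. Small cells clumped along the external and intermediate capsules point to intercalated cells, whereas larger ones scattered through the nucleus favour principal neurons. Recount with the outline drawn 50 to 100 µm further in, and see whether the labelled fraction jumps. Draw boundaries from DAPI and the fibre tracts, since GFP clusters can pull your outline outwards.

On the next run, put the pool in one channel and the principal neuron marker CaMKII in another, with compatible host species, and stain adjacent sections for FoxP2. Ideally, confirm with in situ for Gad1, Gad2 and Slc17a7, with anti-GFP staining to recover the EGFP signal. Then express your subtypes as fractions of confirmed GABAergic green cells, and report principal and unresolved cells separately, since counting every green cell as an interneuron would understate each subtype.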